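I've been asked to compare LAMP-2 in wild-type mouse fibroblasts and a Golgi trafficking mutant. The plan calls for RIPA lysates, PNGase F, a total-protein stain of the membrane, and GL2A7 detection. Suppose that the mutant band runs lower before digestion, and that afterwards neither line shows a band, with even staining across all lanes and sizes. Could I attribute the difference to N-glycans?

Failed transfer is what everyone would suggest, but an evenly stained membrane would dispose of that.

What bothers me is that all the evidence comes through one binding site, on a molecule I am deliberately altering. A test keyed to one local feature says nothing about forms without it. In Mycoplasma bovirhinis, reference primers skip a divergent copy of a drug-target gene, so mutations there go unreported and the bacterium looks more susceptible than it is.

My unreported form would be the digested protein. I might say that digestion abolished the difference, when two unequal polypeptides could be lying there undetected. So I couldn't make the attribution, or even claim that digestion was complete.

GL2A7 can lose mouse LAMP-2 after PNGase F, perhaps because a glycan shapes its epitope. Findings elsewhere are inconsistent, so I need to verify that here. I'll give each lysate a mock incubation without enzyme and probe the digests for LAMP-1 with C54H11. Normal mocks and strong, shifted LAMP-1 would implicate recognition. Then I'll blot with an independent antibody validated on deglycosylated LAMP-2. Only if the two bands visibly converge, presumably around 40–50 kDa, will I put the original difference down to N-glycosylation.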